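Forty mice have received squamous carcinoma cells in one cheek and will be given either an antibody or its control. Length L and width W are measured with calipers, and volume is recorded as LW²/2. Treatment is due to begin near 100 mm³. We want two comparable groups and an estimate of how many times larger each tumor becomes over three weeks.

Begin with what lies between the jaws. A small tumor of length l and width w is embedded in normal tissue that adds some thickness t. In a simplified model, the reading is C = (l + t)(w + t)²/2.

Suppose, purely for illustration, that t is 5 mm. A tumor 1 mm across then reads 108 mm³, although it occupies about 0.5 mm³. With t at 3 mm, a tumor 3 mm across also reads 108 mm³, yet is 27 times larger. Equal readings therefore cannot establish equal groups. Averaging reduces random error and blinding guards against expectation, but neither removes t.

Ratios inherit the problem, because an inflated denominator compresses growth. The formula also ignores true depth, and large cheek tumors tend to read low, compressing growth further.

We therefore need to subtract each animal's own normal tissue. Provided that the tumor stays on one side, the opposite cheek supplies the estimate, which leads to these steps.

1. Before allocation, acquire cone-beam CT without contrast at 0.2 mm voxels.
2. Threshold teeth and bone as landmarks, straighten the head, and register it to its mirror image.
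3. Subtract the healthy side and filter the map of excess thickness.
4. Sum the excess volume, correcting for voxel sizes altered by warping.
5. Inspect overlays, rescan repositioned mice for repeatability, and measure tumor-free cheeks blind with both tools for their detection floors.
6. Choose a new entry size above the CT floor and randomize within blocks of similar imaged volume.
7. Scan again at three weeks, taking ratios only where baselines far exceed rescan error.

Without scans, t remains unknown. Randomize on a fixed day and compare later absolute volumes, hiding treatment and earlier values from the measurer.

That fallback rests on reasoning alone. CT's absolute accuracy is also unverified, and the argument should not be carried over to flank tumors.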